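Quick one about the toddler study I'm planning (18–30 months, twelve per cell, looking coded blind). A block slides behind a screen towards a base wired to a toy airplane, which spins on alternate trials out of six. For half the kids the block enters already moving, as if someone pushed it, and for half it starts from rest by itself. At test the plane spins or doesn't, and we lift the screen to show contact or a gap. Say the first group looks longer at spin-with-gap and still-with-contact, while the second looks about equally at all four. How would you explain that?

The first group looks longer at the two outcomes that break a contact rule: the plane spins without the block touching the base, or stays still although it does touch. A simple preference for spinning or for gaps wouldn't produce that crossover. These children seem to treat the block as the cause and expect it to work by contact.

The second group sees the same block, plane and predictive relationship, so what matters is how the motion begins. I did wonder whether a block starting by itself is so odd that it simply swamps their expectations. For that to work, it would have to hold looking at ceiling or stop them following the event. But they see the same start six times before test, things that move by themselves are familiar at this age, and the start is over before the plane spins or the screen lifts. Any leftover surprise is also common to all four outcomes, so it should raise looking across the board and leave the crossover in place. Confusion is therefore an unlikely explanation, particularly if overall looking is similar in the two groups.

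With twelve per cell, the evidence for a difference should be the interaction of motion onset, spinning and contact, since a nonsignificant result in the second group wouldn't establish it alone.

Assuming that holds, I'd explain it by implied agency. A block that enters already moving suggests that someone offstage pushed it, so toddlers read the sequence as an action producing an effect and expect contact. When it starts from rest in full view, there is no such person to infer, and they may learn that the block predicts spinning without treating it as a contact cause. Your toddlers appear to turn a predictive relationship into a causal expectation more readily when an agent seems to have initiated it.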